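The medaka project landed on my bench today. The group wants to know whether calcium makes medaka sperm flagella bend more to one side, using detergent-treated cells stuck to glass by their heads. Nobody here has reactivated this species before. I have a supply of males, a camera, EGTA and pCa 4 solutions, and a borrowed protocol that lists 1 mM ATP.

A rushed experiment could report that calcium stops medaka flagella when the real cause is the combination of calcium and ATP. In zebrafish, higher ATP gives faster beating in fewer cells, and at pCa 4 as little as 150–200 µM can abolish movement while EGTA samples still move. That figure is thinly supported and may not transfer, since plenty of species do well at millimolar levels. I need to find out for medaka.

I will run 50, 100, 150 and 200 µM ATP, plus the borrowed 1 mM, in both solutions. ADP will stay at 50 µM to limit scatter in frequency. My score sheet needs separate columns for fraction beating and beat rate, or a few fast cells will mislead me.

The calcium samples get the deciding vote. I will take the concentration with the most steady beaters there and use it in EGTA too. Only then will I compare waveforms, reporting the fraction beating alongside them and without presenting the frequencies as those of live sperm.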